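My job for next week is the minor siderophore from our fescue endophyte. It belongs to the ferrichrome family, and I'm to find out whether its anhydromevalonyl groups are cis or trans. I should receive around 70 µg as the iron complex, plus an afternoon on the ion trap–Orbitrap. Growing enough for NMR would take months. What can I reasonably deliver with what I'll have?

Injecting it as supplied is tempting, but the complexes don't seem to betray their geometry. I need the bare ligand. Not knowing the recovery, I'll risk only part: 8-hydroxyquinoline in the aqueous sample, 60 °C for half an hour, five rounds of chloroform, then the water phase onto C18 HPLC.

I also need desferrirubin and desferrirhodin in the same session. For each [M+H]⁺ I'll use a 1.5 m/z window and 100,000 resolving power, averaging 35% trap CID with 5–75% HCD.

What would persuade me? Intense hydroxyornithine loss at 130.074 Da would favour trans, once I've ruled out acyl plus water at 130.063. For cis I'd want very little of that and a sparse run of 112.052 Da acyl losses. Merely seeing acyl loss decides nothing.

I'd be warier of a cis result, since desferrirhodin is the sole example behind that half of the rule. Neither result would exclude mixed chains.

I'll deliver a provisional assignment if mine follows one of two clearly different standards. Failing that, I'll write "unassigned" and start the large cultures.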